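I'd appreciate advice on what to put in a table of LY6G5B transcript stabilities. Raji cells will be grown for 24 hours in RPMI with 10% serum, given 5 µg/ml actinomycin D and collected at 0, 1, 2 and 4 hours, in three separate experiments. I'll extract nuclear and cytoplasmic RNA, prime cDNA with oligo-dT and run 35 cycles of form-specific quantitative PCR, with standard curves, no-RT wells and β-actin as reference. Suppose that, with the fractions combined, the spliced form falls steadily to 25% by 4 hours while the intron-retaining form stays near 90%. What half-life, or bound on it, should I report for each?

The PCR responds to amplifiable template relative to β-actin, so I first ask whether an unstable intron-retaining RNA could give the same flat curve. Continued transcription could replenish it, but 5 µg/ml actinomycin D is ample to block polymerase II promptly, and the spliced product of the same gene falls steadily. Genomic DNA could also mimic a persistent retained intron, but enough to flatten the curve would show in the no-RT wells. With those clean, I would expect an unstable form to fall visibly.

Next I consider that β-actin itself decays, making both forms look more stable. If its half-life were roughly 10 hours, the spliced half-life would become about 1.7 hours and the retained form would really be near 68% at 4 hours. To push that below 50%, β-actin would need a half-life under about 4.7 hours, which is unlikely for this long-lived message.

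I would report about 2 hours for the spliced form, since 25% represents two halvings, and greater than 4 hours for the intron-retaining form, with about 90% remaining. I would footnote both as combined fractions normalised to β-actin, and omit the extrapolated 26 hours, which so small a decline cannot support.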